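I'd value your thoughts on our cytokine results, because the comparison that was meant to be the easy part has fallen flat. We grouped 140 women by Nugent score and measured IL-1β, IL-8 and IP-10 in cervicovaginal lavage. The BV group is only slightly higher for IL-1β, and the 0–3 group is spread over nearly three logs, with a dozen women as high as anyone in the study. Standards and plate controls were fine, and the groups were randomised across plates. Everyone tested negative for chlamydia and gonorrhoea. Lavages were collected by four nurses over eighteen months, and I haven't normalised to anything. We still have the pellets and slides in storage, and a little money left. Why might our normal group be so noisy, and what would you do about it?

My best bet is that your normal group mixes biologically different women, with lavage dilution adding noise. Nugent 0–3 argues against BV but says little about inflammation. I'd work through these in order:

1. Look for missed inflammation. Reread the slides blind for neutrophils, yeast, parabasal cells and cocci, since candidiasis and aerobic vaginitis can escape Nugent scoring.
2. Check dilution. Measure total protein and plot cytokines against nurse, recovered volume and storage time. All three cytokines tracking protein suggests a sampling effect. Report raw and adjusted results, because inflammation also raises protein.
3. Consider the community. Low scores cover L. crispatus, the more variable L. iners communities, and occasionally Streptococcus or Bifidobacterium dominance. The rare Enterococcus or Staphylococcus communities also tend to score 0–3 despite having few lactobacilli. Sequencing the pellets would separate these, or qPCR for the two lactobacilli is a cheaper start.
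4. Check other exposures. Review records for blood, recent sex, cycle phase and contraception, and consider PCR for Trichomonas, Mycoplasma genitalium and HSV.

Start with the slides and protein, then spend the money on the pellets. If you can't cover everyone, compare the high dozen with two dozen low controls matched on nurse and date.

Analyse each cytokine separately on a log scale, since IP-10 often falls in BV and IL-8 may barely change. Keep the dozen in your primary analysis, and label any regrouping exploratory.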